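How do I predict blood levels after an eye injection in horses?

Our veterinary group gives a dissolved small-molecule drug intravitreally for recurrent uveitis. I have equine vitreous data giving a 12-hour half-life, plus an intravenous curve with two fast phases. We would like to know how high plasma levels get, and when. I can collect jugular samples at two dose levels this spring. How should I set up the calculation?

Allow for a delay between eye and blood. Vitreal half-life only tells you how quickly drug departs. If it then crosses another slow stage, feeding it straight into plasma predicts a peak that is much too early and perhaps twice too high, followed by concentrations that are too low.

1. Track amounts in vitreous (A), transit (B), central (C) and peripheral (P) compartments:

   dA/dt = −k1·A

   dB/dt = k1·A − k2·B

   dC/dt = k2·B − (k3 + k5)·C + k4·P

   dP/dt = k3·C − k4·P

   Start A at the total dose across injected eyes and everything else at zero. Plasma concentration is C/V, where V is central volume.

2. Lock k1 at ln(2)/12, or 0.058 per hour. Obtain k3, k4, k5 and V from your intravenous curve and lock those too. Weight proportionally when estimating rates so that low concentrations count.

3. Before spring, simulate direct transfer by dropping B and sending k1·A into C. Also simulate transit with k2 at k1/3, k1 and 3·k1. With slow transit and fast elimination, Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5. For equal rates, the first term is 1/k1, about 17 hours here.

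4. Cover both outcomes, which matters most. Sample densely from the first hour through 36 hours, and follow the tail to 72. If your first sample is highest, you may have missed an earlier peak.

5. Confirm dose proportionality, then fit a shared k2 to both doses. If V was imprecise, fit it too, checking that it stays inside its original confidence interval.

6. Compare rise, peak and tail under both models. Total AUC cannot choose, since both give dose/clearance. If k2 greatly exceeds k1, use direct transfer.

Support for transit comes from very few compounds, and other results are mixed. There is no established species scaling for k2, so let your horses' samples decide.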